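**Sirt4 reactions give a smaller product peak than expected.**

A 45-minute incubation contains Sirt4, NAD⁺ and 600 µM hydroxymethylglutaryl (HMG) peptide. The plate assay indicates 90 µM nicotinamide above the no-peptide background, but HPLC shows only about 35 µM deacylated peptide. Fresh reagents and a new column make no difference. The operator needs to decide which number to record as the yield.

Record the directly measured peptide as the yield, and calibrate the plate assay against it.

1. Stop aliquots at zero and 45 minutes with one volume of 0.5% trifluoroacetic acid, and measure nicotinamide over that same period.
2. Quantify modified and deacylated peptide against standards, checking that one falls as much as the other rises.
3. Divide product by background-corrected nicotinamide to obtain f. Here, 35/90 is about 0.4.
4. Run the acetyl version, which should give nearly 1. If it also falls short, investigate standards and peptide recovery first.
5. Multiply subsequent HMG plate readings by f.

A gap of around 2.5-fold is plausible with everything working properly. HMG peptide is a good Sirt4 substrate, yet it also makes the enzyme hydrolyze NAD⁺ and release nicotinamide while the acyl group stays attached. Repeating the background subtraction will not help, because this side reaction is switched on by the peptide itself.

Little is known about how widely the ratio holds, so remeasure it whenever the sequence, acyl group, enzyme or conditions change.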